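Two lights adjusted until animals spend equal time in each can still differ in which is chosen first. In dark-adapted honey bees walking in a Y-maze without reward, UV matched to blue or green over 20 s loses the first choice, with only about a third of bees entering it first. When both colours are new to the bees, UV overtakes the other about halfway through, so total times come out equal. Scoring first choices against 50:50 could therefore make an existing bias look like learning, and so could shortening the trial.

Time spent depends on both entering and staying, and these bees leave UV less often than blue or green when each is shown alone. One possible explanation is that matching on time compensates for longer stays by dimming UV until it loses the first choice. However, bees enter that same UV fastest when it is alone, so they may instead process UV differently when comparing colours.

Matching on time is still right when your conclusion concerns only total time over the calibrated window. It is also enough for blue against green in these bees, a pair that stays balanced from the first choice to the end of the trial when both colours are new.

With UV against blue or green in walking honey bees, expect the bias and plan for it. For other species or free-flying bees, where it is not established, rescore your calibration trials for first entry and second-by-second occupancy. Allow about 70 to 100 animals per pair to detect a 2:1 bias, and keep the match if both measures are balanced.

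If you need balanced first choices, measure them at several intensity ratios. Brightening UV is the first thing to try, though it is not established that this removes the bias, and it may leave excess time in UV.

Whatever the cause, compare trained animals with measured controls instead of 50:50. Give those controls the same light exposure, because a few brief exposures alone reduce the time honey bees spend in a colour relative to a novel one.

Before calibrating, decide whether you will score first entry or time spent, and fix the trial length. Calibrate on that readout and window, then confirm the match in fresh animals, checking first choices and the time course separately.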